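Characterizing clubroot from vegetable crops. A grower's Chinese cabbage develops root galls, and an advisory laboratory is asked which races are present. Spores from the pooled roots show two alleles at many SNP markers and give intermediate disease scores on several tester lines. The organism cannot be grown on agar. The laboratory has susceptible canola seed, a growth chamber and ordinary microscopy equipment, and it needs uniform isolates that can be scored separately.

The best starting unit is one infected host cell. Intuition favors one spore, but expect roughly nine failures in ten. A cell holds thousands of spores and usually establishes, yet it passes on little of the gall's diversity. Dominance of each cell by one genotype is the likely, unproven explanation.

Experience is limited to fresh canola galls from one laboratory, so first propagate the cabbage population on susceptible canola for about five weeks at 20°C. Digest chopped, undecayed galls in protoplast buffer containing 1% cellulase and 0.5% pectolyase for 90 minutes at room temperature, shaking gently in the dark. Select intact individual cells and rinse each until free spores disappear. Disrupt each gently with beads in 100 µL of water, and inoculate one pot of three six-day-old seedlings.

After five weeks, sequence spores from parent and isolates to at least 40×, using identical filters that retain mixed calls. An isolate qualifies as nearly pure when about 1% or less of its called SNPs are mixed. Race-type several, because one cannot represent the crop.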